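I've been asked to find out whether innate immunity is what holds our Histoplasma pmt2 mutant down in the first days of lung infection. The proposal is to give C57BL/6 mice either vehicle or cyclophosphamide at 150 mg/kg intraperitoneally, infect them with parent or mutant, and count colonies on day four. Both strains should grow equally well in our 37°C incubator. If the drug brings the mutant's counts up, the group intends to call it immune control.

I expect full rescue, but I can't read it that way. This mutant barely grows on agar at 38°C, and a healthy mouse climbs from about 36.5°C by day to nearly that at night. The drug takes off about a degree within a day. Cooling would be the likely cause of rescue, though losing several overlapping defenses could also do it.

Before ordering mice, I'll spot dilutions of parent, mutant and complemented yeast at 36, 37 and 38°C, checking the agar with a calibrated probe to ±0.2°C. I'll add three independent broth runs, remembering that the defect can look milder there. I'm looking for a mutant-to-parent growth rate ratio that drops with heat and recovers with complementation.

Next I need core temperatures from both treatment groups, before and throughout infection. Night readings are essential, since afternoon rounds would miss the peak.

For each group I'll subtract mean log10 mutant burden from mean log10 parent burden. If the gap closes in the cooler, treated mice, I'll report the mutant as probably limited by body heat.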